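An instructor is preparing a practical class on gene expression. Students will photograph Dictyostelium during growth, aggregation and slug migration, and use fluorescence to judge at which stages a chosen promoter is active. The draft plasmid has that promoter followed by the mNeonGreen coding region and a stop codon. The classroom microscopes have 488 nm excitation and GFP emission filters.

**1. Would dim slugs mean that the promoter had switched off?**

They need not. With nothing attached to its C-terminus, mNeonGreen can shine in growing cells yet mostly vanish in slugs despite continued expression.

**2. How should the plasmid change?**

Substitute Achilles, which suits these microscopes. The other remedy, placing a partner after mNeonGreen, applies to fusions.

**3. How can the instructor confirm the choice?**

Findings are mixed between laboratories, so express each protein from the same constitutive promoter and compare slug brightness relative to growing-cell brightness at fixed settings.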